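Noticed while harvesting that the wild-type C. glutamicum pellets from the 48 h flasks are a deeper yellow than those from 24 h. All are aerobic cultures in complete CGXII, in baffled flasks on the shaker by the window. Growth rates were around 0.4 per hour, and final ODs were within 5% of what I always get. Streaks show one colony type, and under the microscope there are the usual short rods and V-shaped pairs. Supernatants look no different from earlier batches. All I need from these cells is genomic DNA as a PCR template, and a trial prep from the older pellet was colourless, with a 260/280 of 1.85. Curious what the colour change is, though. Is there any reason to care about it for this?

No, there is no reason to care about it for a PCR template. The yellow is almost certainly decaprenoxanthin, the carotenoid that wild-type C. glutamicum normally makes in its membrane. Older cultures often look more strongly coloured, and light stimulates its production, so an extra day by the window would readily explain the difference.

Your growth rates, streaks and microscopy all describe a healthy culture. The pigment is fat-soluble and is left behind with the debris or removed during purification, which fits your colourless prep and its good 260/280 ratio.

Use the DNA you already have, at about 1 to 10 ng per 50 µL reaction. The genome is around 54% GC, so standard conditions suit most targets, and 3% DMSO helps with the occasional stubborn one. Either set of pellets will do for further preps and can be kept at −20 °C until you need it.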